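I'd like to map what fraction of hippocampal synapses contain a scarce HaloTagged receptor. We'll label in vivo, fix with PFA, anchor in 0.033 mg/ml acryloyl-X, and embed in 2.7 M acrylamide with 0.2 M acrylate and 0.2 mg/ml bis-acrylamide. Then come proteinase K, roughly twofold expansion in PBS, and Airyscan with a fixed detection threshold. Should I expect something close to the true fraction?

It depends on whether the thing you count survives a step aimed at the material holding it. Whenever a marker is retained through another molecule, breaking that molecule up can set the marker free, and objects near the detection limit are the first to vanish.

Your dye stays in the gel only through the receptor protein. Proteinase K may leave it on fragments that have no anchor, and weakly labelled synapses could then drop below threshold. I'd expect any error to be an undercount, with some synapses wrongly scored as lacking the receptor. I can't give you a correction, as the size of the loss hasn't been established.

At twofold in your gel, you can leave digestion out, and there's no call to substitute hot SDS, which also risks the signal. Anchor for an hour, polymerize, trim, and wash in pure water three times for an hour each. Undigested sections swell only about twofold in this mixture, and would fall short in PBS.

Other labs have had mixed success in water, so spend one section on a check. Look for tears and distortion, confirm the expansion from landmarks, and compare total fluorescence above background in the same region before and after.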